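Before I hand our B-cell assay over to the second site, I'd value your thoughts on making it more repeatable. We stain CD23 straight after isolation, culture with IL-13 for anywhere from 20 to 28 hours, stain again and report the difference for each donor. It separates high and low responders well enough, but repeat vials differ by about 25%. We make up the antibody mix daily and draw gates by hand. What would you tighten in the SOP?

I'd first add a matched unstimulated culture and report the response against that. CD23 changes in culture on its own, so your current subtraction includes both that drift and differences between two staining sessions.

- Fix the culture at 24 hours, within 30 minutes, with duplicate wells.
- Specify thawing, rest time, cell density and minimum viability, such as 85%.
- Share IL-13, serum and antibody lots, using single-use cytokine aliquots at a saturating dose.
- Keep making the antibody mix daily, but fix the recipe and avoid pipetting under 2 µL.
- Use a locked gating template, median CD23 fluorescence and bead-based cytometer settings.

Before handover, have both sites run the same high and low responders three times, aiming for a CV below 15%. Include a reference donor vial in every run afterward.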